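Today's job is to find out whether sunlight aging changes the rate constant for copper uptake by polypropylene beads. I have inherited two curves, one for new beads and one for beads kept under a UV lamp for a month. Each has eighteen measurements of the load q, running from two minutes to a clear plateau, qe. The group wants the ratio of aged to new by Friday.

I should fit both curves with the early diffusion transient included, integrating dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from q(0) = 0. Here r0 is the initial rate and τ is the transient's relaxation time, and all four parameters stay positive. A plain exponential through zero could look good yet overstate k up to roughly tenfold, unequally for the two batches, turning a slowdown with aging into an apparent speedup. For starting values and a cross-check, I'll use q = qe − (qe − q0)exp(−kt), with q0 free and (0,0) excluded.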